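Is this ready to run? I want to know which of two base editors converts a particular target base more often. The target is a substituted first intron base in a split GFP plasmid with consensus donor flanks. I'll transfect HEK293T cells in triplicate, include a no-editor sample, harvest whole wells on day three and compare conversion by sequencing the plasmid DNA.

Your target resembles many supposedly dead constructs that retain enough function to raise a baseline. Bacteria lacking a supply enzyme for a surface receptor, for example, can still respond almost fully to a protein that needs it, possibly through leftover receptor. Your unedited cells will likewise include plenty of green ones. With consensus flanks, one donor change leaves this reporter on, probably through residual splicing, and only a further hit in the donor or a flank turns it off.

To mislead you, though, that fluorescence would have to enter the measurement. You harvest everything without sorting and count bases in DNA, so an unedited plasmid scores as unedited however brightly its cell glows. Go ahead as written.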